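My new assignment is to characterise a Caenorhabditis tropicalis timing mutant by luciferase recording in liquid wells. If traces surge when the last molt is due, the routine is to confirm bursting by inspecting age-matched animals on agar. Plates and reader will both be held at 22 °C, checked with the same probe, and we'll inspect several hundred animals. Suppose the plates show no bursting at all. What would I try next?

A temperature mismatch would be most people's first guess, but the shared probe check disposes of it.

What strikes me is that the confirmation changes both the individuals and their environment, and looks for just one explanation. A negative result from such a check can mean that the event doesn't occur there, or that it was never the event I had in mind. Larger numbers can't separate those possibilities.

I'd be using agar animals to explain liquid traces, with my eyes only on the vulva. I could end up dismissing the surges as noise, or declaring that the worms burst only in liquid. Either might conceal a real molt.

In C. elegans, a steep rise in place of a dip can mark pharyngeal cuticle that fails to shed, and affected strains can look normal on agar. The cause is unknown, so for this species it's only a lead.

My next move would be to halt a recording after the surges and retrieve those very worms, labelled by well, plus mutants whose traces stayed normal. I'd examine both head and vulva by differential interference contrast. If the lead is right, the surging animals should have old cuticle caught at the mouth plug, and I'd report a defective molt in liquid culture.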